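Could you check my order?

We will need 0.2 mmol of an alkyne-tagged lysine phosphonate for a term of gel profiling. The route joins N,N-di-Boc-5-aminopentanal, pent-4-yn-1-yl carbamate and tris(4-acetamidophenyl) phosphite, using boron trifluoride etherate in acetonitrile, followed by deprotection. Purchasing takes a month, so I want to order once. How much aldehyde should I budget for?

Reply:

Any estimate depends on your protecting groups outlasting a catalyst that can also cleave them. Where cleavage frees one end of a chain to attack the other, ordinary allowances for loss fall far short.

Boron trifluoride may remove one Boc and let your aldehyde cyclise. The explanation is tentative, but double Boc protection gives 5% or less in this condensation. You would need at least 4 mmol before counting deprotection.

Budget for making 5-azidopentanal, which gives about 60–70% even with the alkynyl carbamate. Keep it shielded, undistilled and free of inorganic azide. Retain your catalyst and solvent, which fit this phosphite, and order polymer-supported triphenylphosphine for a 72-hour reduction in wet THF. Buy enough to pilot both steps, then divide your target by their multiplied yields. If those were 0.6 and 0.5, you would need about 0.7 mmol.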